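In at least one Pseudomonas aeruginosa strain growing anaerobically in defined nitrate medium, omitting iron nearly arrests growth yet barely induces the iron-starvation transcripts PrrF and pvdS, compared with iron-replete medium. Adding the Fe(II)-binding protein calprotectin to replete medium reduces growth less and raises both transcripts roughly 30-fold or more, without significantly lowering cellular iron. Results differ between labs, so check this in your own system.

The usual approach is to omit iron and take poor growth or low cellular iron as evidence of a starvation response. That risks profiling cells that are not mounting one. One unproven possibility is that these cells are too unhealthy to respond. Alternatively, carried-over Fe(II) could keep the iron-sensing repressor Fur active.

1. Use stoppered, acid-washed glass vials purged for 2 h with 5% CO2 in N2. Growth in plastic resembles aerobic growth.
2. By default, add 10 µM human calprotectin (as heterodimer) to defined medium containing 10 mM nitrate, 1 mM Ca, 5 µM Fe, 6 µM Zn, 0.3 µM Mn and 0.1 µM each of Cu and Ni. Inoculate at OD600 0.05 and harvest after 8 h at 37°C. Calprotectin likely acts by withholding Fe(II), but it also binds other metals. Before attributing a change to iron, check that it reverses with 5 µM heme, an iron source that restores growth. This control does not suit genes that heme itself regulates, such as phuR.
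3. Judge the response by PrrF, feoB and phuR. Do not rely on pvdA, pyoverdine or antR repression. In some strains, anaerobic calprotectin treatment leaves pvdA unchanged and pyoverdine undetectable, or raises antR reporter activity.
4. Before scaling up, grow replete, iron-omitted and calprotectin-treated anaerobic cultures in triplicate from one preculture, and compare PrrF at 8 h. Confirm anaerobic growth by raised nirS in the untreated replete culture against an aerobic sample, since calprotectin itself lowers nir transcripts. If omission strongly induces PrrF, keep it, since it is cheaper and more specific to iron. If only calprotectin does, use calprotectin.

Calprotectin reduces anaerobic growth in more than one strain, while the near-arrest without iron is absent or much weaker aerobically. With other strains, species or media, repeat the check. Pre-starvation and chelators are unproven alternatives worth a pilot. Commit to a treatment only once it induces starvation transcripts in your own cultures.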